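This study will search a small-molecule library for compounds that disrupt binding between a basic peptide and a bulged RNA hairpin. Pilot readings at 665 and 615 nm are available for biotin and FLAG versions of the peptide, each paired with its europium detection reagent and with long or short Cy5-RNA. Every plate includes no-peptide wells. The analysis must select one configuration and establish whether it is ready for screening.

The response will be R = emission at 665 nm / emission at 615 nm. Selection will rest on signal loss, because streptavidin detection and longer RNA can raise R through nonspecific signal that conceals inhibitors. The pilot readings alone therefore cannot identify the best configuration.

Each candidate will be rerun against three requirements.

1. Labeled bulge-deleted RNA and tagged arginine-substituted peptide must each move R toward the no-peptide value. Some residual signal from mutant RNA is acceptable.
2. Each unlabeled wild-type partner must reduce R as its concentration rises.
3. Unlabeled mutants must have little effect at matching concentrations.

A failing candidate will be excluded regardless of brightness. FLAG with short RNA is the expected choice, but that expectation rests on one peptide-RNA pair in one buffer, so streptavidin remains eligible if it passes.

After concentrations are optimized, Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| will be calculated from uninhibited and competitor-treated wells. No-peptide wells will not replace the latter, since they cannot demonstrate displacement. Screening will begin when Z′ exceeds 0.5.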